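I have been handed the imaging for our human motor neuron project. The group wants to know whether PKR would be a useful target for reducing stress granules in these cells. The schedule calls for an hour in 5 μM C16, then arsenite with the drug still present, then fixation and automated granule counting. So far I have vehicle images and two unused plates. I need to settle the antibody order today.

I should add HuR staining and calculate mean nuclear over mean cytoplasmic intensity per cell, comparing C16 with vehicle before and during stress. A lower ratio signals relocation. Like actinomycin D, this pretreatment can send HuR and TIA-1 into the cytoplasm and nearly erase granules while eIF2α stays phosphorylated, so counts alone cannot implicate PKR. I will also order antibodies for endogenous YB-1, to score granules, and phospho-eIF2α. The link is correlative and comes from one rat kidney line, so our neurons need checking. If HuR moves, I will deplete PKR genetically.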